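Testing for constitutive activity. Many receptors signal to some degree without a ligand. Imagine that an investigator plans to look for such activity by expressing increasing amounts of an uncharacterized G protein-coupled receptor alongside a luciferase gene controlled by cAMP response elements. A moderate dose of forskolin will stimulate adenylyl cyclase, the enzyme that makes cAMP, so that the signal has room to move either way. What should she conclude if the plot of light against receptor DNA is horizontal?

She can conclude only that the net effect is near zero under that condition. Gs stimulates the cyclase, Gi/o inhibits it, and some receptors, including the β2-adrenergic receptor, engage both. In HEK293T cells given 5 µM forskolin, the two effects of the ADGRA3 C-terminal fragment offset each other almost entirely. Such complete cancellation has not been established for receptors generally, but it would make hers look inactive. The following procedure separates the possibilities.

First, repeat the DNA titration at zero, submaximal and high forskolin, beginning with 0, 5 and 50 µM for 5 hours. Use one protocol throughout and calibrate each cell line. The same ADGRA3 fragment gives net stimulation at 5 µM in HEK293A cells, which conceals its inhibitory action.

Second, run every condition with and without the S1 subunit of pertussis toxin, which uncouples all Gi/o proteins but Gz. A well of a 96-well plate takes 30 ng reporter, 0–100 ng receptor and, where used, 10 ng S1 plasmid, with vector to 140 ng. Divide each reading by that of empty vector with the same total DNA and treatment.

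Third, verify that the receptor reaches the cell surface, and include known Gs and Gi receptors.

Finally, read the pattern. A reversal of direction, or a rise revealed by S1, means the horizontal plot should be treated as masking. Confirm this by comparing Gαs/olf knockout and parental cells at 5 µM, looking for inhibition in the knockout. In HEK293A, knockout leaves only about a tenth of the forskolin response. An energy transfer sensor of G-protein dissociation offers a test of Gi upstream of the cyclase.

A rise alone that ignores S1 calls for a Gs test in the knockout. Suppression alone that S1 flattens is reported as Gi/o activity and followed in the clearest single condition. Flat results everywhere, with good expression and controls, are reported as no detectable ligand-independent Gs or Gi activity in this assay.

A student might ask, "Do we actually know why a receptor balances out in one condition and not another?"

We know part of the answer. The ADGRA3 fragment's opposing effects are real, since removing either pathway exposes the other. That background cyclase stimulation helps choose the winner is likely but unproven. Removing each pathway is informative regardless, so run the forskolin series with and without S1 before naming any receptor inactive.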